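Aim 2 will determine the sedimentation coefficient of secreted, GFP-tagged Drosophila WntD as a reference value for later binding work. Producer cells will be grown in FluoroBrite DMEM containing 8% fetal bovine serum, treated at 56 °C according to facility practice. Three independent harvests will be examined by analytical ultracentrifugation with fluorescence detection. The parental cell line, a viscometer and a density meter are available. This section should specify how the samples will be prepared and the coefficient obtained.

WntD carries no lipid, unlike most members of its family, and that settles the choice of medium. Serum heating matters when the form of interest depends on afamin, as with the carrier complex of GFP-tagged Wnt3a, which declines when heated serum supplies too little functional afamin. WntD is monomeric and is unaffected by removal of afamin. The facility's serum will therefore be used as supplied.

1. Producer and parental cells will be seeded at the same density, given the same medium, and harvested after the same interval.
2. Cells and debris will be removed by a low-speed spin. The supernatants will be loaded without concentration or detergent, so that the protein is measured as it exists in the medium.
3. Samples will be equilibrated at 20 °C and sedimented at 42,000 rpm, with fluorescence scans collected throughout.
4. A c(s) distribution will be fitted to each sample, and the residuals will be inspected for systematic misfit.
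5. The viscosity η and density ρ of the medium will be measured at 20 °C. Coefficients will be converted using s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ), where v̄ is the partial specific volume of the fusion protein and w denotes water at 20 °C.
6. Each producer distribution will be compared with its parental control at the same detector settings. The medium itself gives a peak near 4.2 S that is easily taken for a monomer, so only signal in excess of the control will be assigned to WntD.
7. The signal-weighted coefficient of the WntD peak will be calculated for each harvest.

We will report the mean and standard deviation of the three corrected values, and use that mean as the monomer reference for the binding work.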